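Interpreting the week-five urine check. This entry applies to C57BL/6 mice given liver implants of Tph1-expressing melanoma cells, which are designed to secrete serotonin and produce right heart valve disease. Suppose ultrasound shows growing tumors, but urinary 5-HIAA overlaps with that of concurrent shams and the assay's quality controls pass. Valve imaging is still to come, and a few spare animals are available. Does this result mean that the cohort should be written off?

Keep the cohort for now. In this model, 5-HIAA can remain near control levels while urinary serotonin increases and the right heart valves reach about twice their normal volume. The reason has not been established. Laboratories report differing results, so test both markers in your own animals.

1. Use about seven tumor-bearing mice and seven concurrent shams. If possible, add mice with unmodified tumors of matched burden, since tumor load could contribute to a serotonin rise.

2. Collect 24-hour urine in individual metabolic cages and store it at −20 °C.

3. Thaw the samples, centrifuge at 2,000 × g for 10 minutes at 4 °C, and acidify to pH 2–3.

4. Measure serotonin and 5-HIAA in triplicate by C18 HPLC with electrochemical detection, using 50–5,000 nmol/L standards. Dilute any sample that exceeds the range. Measure creatinine in each collection as well.

5. Run spiked urine to confirm that serotonin is quantifiable. It can lie near the detection limit, and an unmeasurable peak cannot settle the question.

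6. Average the triplicates and calculate log(serotonin/creatinine) for each mouse. Compare these values with the shams, then do the same for 5-HIAA. This is the key step, because serotonin can show a difference that its metabolite misses.

7. If you need to demonstrate selective right heart exposure, compare serotonin in right ventricular and peripheral blood. Use spare animals that will not be imaged.

If unmodified tumors also raise serotonin, treat that signal as nonspecific and verify the peak by LC-MS/MS. If further collections show a clear, reproducible rise in 5-HIAA, keep using it. If only serotonin separates the groups, make it the main readout, report both markers and continue to imaging. If neither rises, assay serotonin in culture supernatant and right ventricular blood before deciding to abandon the model.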